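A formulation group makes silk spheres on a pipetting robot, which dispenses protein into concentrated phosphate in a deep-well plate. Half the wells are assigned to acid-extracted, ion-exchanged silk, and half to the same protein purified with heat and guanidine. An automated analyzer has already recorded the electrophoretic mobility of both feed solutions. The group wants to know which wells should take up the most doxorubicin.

Most people would pick the more negative feed. However, feed mobility reflects dissolved molecules, whereas drug meets whatever assembly leaves exposed. Purification can alter folding, hence packing, hence exposed charge. The less negative acid stock can therefore yield spheres roughly twice as negative, binding over half again as much doxorubicin.

It follows that the spheres need measuring, especially since the evidence is thin. Compare their zeta potentials in 10 mM NaCl, then calculate overnight uptake as concentration drop × volume / sphere mass. Guanidine reprocessing can equalize size and texture, but charge and uptake would need rechecking.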